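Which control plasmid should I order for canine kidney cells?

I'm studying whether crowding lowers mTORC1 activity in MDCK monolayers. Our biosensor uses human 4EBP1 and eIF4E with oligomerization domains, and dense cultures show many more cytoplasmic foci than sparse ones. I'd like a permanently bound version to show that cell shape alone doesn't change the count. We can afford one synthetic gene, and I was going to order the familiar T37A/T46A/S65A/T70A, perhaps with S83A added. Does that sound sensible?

Spend the money on a gene in which every 4EBP1 serine and threonine becomes alanine. In this type of sensor, the familiar quadruple mutant still forms extra foci as mTORC1 shuts down. If crowding really inhibits the kinase, that control could rise alongside your sensor, and you would wrongly blame cell shape. S83A is no dependable rescue, because the sites thought to be responsible haven't been mapped.

Before comparing densities, validate the construct in sparse, well-fed cultures. Find Torin1 conditions that fully switch on your wild-type sensor, beginning with 50 nM for around 12 hours. Then image the mutant with and without drug. Group cells by fluorescence and record the share with over ten foci, counting about 50 cells per replicate across three replicates. You want the same high share either way.

Don't skip that step. The supporting work used human cell lines, and other groups' results are mixed. If you can borrow the quadruple mutant, test it alongside. Back up any density effect by blotting endogenous phospho-S6K and phospho-4EBP1.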